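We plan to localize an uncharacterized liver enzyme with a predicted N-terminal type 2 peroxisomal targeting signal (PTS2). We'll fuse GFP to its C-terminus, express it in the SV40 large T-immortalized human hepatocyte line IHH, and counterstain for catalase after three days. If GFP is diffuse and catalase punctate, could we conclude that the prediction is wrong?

The usual worry is that GFP masks the signal, but yours sits at the opposite end. My concern is that your control and your test protein travel by different routes. A control vouches only for the machinery it uses, so it can look perfect while another pathway is dead.

Catalase enters by the PTS1 route. PTS2 proteins need the receptor PEX7, which is undetectable in IHH cells. Even an authentic PTS2 would give diffuse GFP, and you could discard a correct prediction.

So no, that conclusion wouldn't follow. IHH cells leave PTS2 enzymes in the cytosol, and are consequently deficient in α-oxidation and plasmalogens. The evidence comes from one stock, but assume it applies until yours tests otherwise. Express the fusion in HepG2 cells or control skin fibroblasts, with a known PTS2-GFP in parallel wells. Stain for thiolase, a native PTS2 protein, as well as catalase, and interpret a diffuse signal only where all three controls are punctate.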